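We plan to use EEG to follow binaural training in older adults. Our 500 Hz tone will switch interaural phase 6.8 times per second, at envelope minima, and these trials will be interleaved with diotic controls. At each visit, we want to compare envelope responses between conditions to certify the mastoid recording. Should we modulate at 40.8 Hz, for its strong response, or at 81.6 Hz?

Most people would worry about drowsiness changing the response during a visit, but your interleaving spreads that over both conditions. I am more interested in your having two locked rhythms while assigning a frequency to just one of them. Whenever two sources occupy one position on a measuring scale, their total gets attributed to the source being sought. Microbiologists meet this when a circular plasmid, cut open, runs to the same place on a gel as a linear one, and two DNA molecules are counted as one.

Your second occupant is a harmonic of the nonsinusoidal switching response. The sixth falls precisely on 40.8 Hz. Although a lone phase change can briefly suppress the envelope response, regular switching tends to raise that peak modestly, probably through this overlap. You might therefore reject a sound visit for unequal recording quality.

Choose 81.6 Hz. The twelfth harmonic falls there too, but the series has faded by then, so the comparison is safer, although the evidence is limited. Give your controls equally large phase jumps, identical in both ears. Cut epochs to whole switching cycles, average the complex spectra before taking magnitudes, and check that switching leaves no appreciable peaks at 74.8 and 88.4 Hz.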